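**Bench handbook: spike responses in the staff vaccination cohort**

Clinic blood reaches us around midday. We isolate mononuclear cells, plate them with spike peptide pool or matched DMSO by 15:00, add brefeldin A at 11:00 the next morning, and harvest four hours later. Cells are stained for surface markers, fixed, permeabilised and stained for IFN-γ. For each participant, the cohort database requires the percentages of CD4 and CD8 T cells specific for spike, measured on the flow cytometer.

Above all, remove unconventional T cells before drawing the CD4 and CD8 gates. Our schedule lets IFN-γ from spike-specific cells activate mucosal-associated invariant T (MAIT), γδ and NK cells, which together can make up the majority of IFN-γ+ events at harvest.

1. **Use about eight hours of stimulation when a project allows it.** Production at that point comes from conventional T cells. Keep the duration consistent within a project, and never skip the exclusions on the next-day schedule.
2. **Gate live, single CD3+ lymphocytes.** This disposes of NK cells.
3. **Exclude TCRγδ+ cells.** They carry CD3 and pass the previous gate.
4. **Exclude Vα7.2+CD161-high cells.** These MAIT cells mostly fall in the CD8 gate. Use the markers together, because either alone would also discard conventional cells. MR1/5-OP-RU tetramer is an alternative. Removing the rarer Vα24-Jα18+ invariant NKT cells is optional.
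5. **Gate CD4 and CD8, then IFN-γ.** Divide by the conventional parent count so that excluded cells leave both numerator and denominator. A CD69 gate is no substitute, because bystanders also turn it on.
6. **Subtract the identically gated DMSO value.** This corrects for spontaneous production only. It cannot account for activation that follows from the peptide response.
7. **Backgate IFN-γ+ events and compare results with and without exclusions.** Do this for everyone, because MAIT abundance differs between people.
8. **Compare MAIT frequencies across paired wells.** A lower value with peptide suggests that cells have downregulated their markers and slipped through.
9. **Resolve doubtful results by blocking the IFN-γ receptor.** Add anti-CD119 at 10 μg/ml before stimulation, with an isotype control in parallel. Bystander signal should decline while the conventional response remains.

The onset between eight and 24 hours is not well defined, nor is the size of the effect with other antigens. Pilot both durations, and any intermediate one you intend to use, in several donors before changing the protocol.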